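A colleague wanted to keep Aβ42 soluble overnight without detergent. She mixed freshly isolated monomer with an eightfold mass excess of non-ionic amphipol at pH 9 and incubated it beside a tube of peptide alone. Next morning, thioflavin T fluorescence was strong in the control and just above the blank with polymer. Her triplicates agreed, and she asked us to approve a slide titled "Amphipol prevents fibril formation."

The slide should say "Amphipol reduces thioflavin T fluorescence" until she has imaged the samples. The signal depends on dye access as well as fibril mass, and monomer incubated with this polymer can form abundant fibrils that barely register. The polymer may coat the grooves where dye binds, although that is unproven. All her triplicates would share the error.

She should examine both tubes at the same time point by negative-stain electron microscopy. A reasonable start is to dilute to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate. She should compare several fields and include a polymer-only grid, since empty particles resemble oligomers.

Plentiful fibrils would mean the dye is under-reporting. Their absence would support suppression, with the soluble species still to be identified.

If oligomers would serve her purpose, she can form them in dodecyl phosphocholine, add amphipol, and then remove the detergent with adsorbent beads. That order keeps the peptide free of visible fibrils, although its fluorescence would look much like her present reading.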